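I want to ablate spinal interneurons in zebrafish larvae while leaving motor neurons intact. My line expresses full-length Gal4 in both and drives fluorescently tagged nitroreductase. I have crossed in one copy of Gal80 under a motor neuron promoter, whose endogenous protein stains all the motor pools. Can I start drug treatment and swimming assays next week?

First image that exact genotype beside Gal80-negative siblings, identifying motor neurons independently and checking their axons for fluorescence. Gal80 must bind Gal4, so strongly driven cells may escape despite containing the promoter's native protein. In flies, one Cry-GAL80 copy blocks DvPdf-GAL4 in two CRY-positive evening neurons, yet spares CRY-containing PDF neurons and apparently the CRY-negative dorsolateral ones. That cannot predict your fish's pattern. If motor neurons still fluoresce, try two copies and reimage. Treat any that remain labelled as potential ablation targets when interpreting swimming.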